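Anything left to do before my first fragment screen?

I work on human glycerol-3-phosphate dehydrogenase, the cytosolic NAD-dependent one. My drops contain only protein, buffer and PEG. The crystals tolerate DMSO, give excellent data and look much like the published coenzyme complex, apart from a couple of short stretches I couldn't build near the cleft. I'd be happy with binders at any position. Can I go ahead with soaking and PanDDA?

Those unbuilt stretches beside an empty NAD site are the warning. They are probably mobile loops, and if they differ among crystals, PanDDA can drown your hits in spurious events, however excellent the data or familiar the fold. Unless you specifically want the NAD pocket, regrow with saturating cofactor. Try 5 mM NAD in the protein before setting drops. Do this even though any binder would please you, since the other sites stay open. Experience here is limited, so confirm that the loops become ordered and stop short of the full library until DMSO-only controls look clean.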